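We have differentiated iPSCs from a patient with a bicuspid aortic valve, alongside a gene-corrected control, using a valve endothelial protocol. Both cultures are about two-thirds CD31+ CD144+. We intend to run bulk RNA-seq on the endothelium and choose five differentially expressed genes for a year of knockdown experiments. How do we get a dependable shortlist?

Build the shortlist from live CD144+ cells sorted as LEPR+ CLDN5−. CD31 and CD144 also capture vascular cells, which CLDN5 marks. If their fraction is f, expression is E + f(V − E), with E the endocardial level and V the vascular level. Two lines with identical E and V therefore differ by (f₁ − f₂)(V − E), so composition alone can produce hits. Sorting shrinks both fractions. Avoid selecting on NPR3, which marks chamber endocardium and misses valve cells. This sort has had little testing, so confirm separation by qPCR in both lines before ranking genes.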